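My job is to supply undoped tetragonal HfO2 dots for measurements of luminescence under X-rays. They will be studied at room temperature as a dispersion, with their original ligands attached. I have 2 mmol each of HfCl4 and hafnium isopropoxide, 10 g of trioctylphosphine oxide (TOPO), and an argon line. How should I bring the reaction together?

Losing the phase during annealing or ligand stripping is the obvious fear, but these samples will undergo neither.

I do have to decide when the reactants enter relative to the heat. Anything present during a gradual warm-up may react partway through it, leaving a product characteristic of that cooler stage. For hafnia in TOPO, that probably means nuclei forming between 200 and 340 °C and elongating. Loading first and ramping to 340 °C gives monoclinic rods, so my colleagues would be collecting spectra of the wrong polymorph.

I will therefore heat the degassed TOPO on its own, since dropping the premixed solids in at 340–390 °C gives tetragonal dots. I will choose 340 °C, as 390 °C gives the same phase only slightly smaller. The powders get mixed and sealed in the glovebox, then added all together against an argon counterflow, with hard stirring, a shield and hood venting. After a trial hold of two hours, I will wash with acetone and check the diffraction pattern before handing anything over.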